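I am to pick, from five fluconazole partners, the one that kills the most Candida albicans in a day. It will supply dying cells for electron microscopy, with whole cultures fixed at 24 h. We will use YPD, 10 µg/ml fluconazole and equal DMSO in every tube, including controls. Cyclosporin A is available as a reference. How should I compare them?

Solvent toxicity is the obvious worry, but the matched DMSO controls cover that.

More interesting is that I would be judging a continuous treatment by its opening effect, and responses often wane as exposure goes on. A blocker of compartment acidification can cut virus yield when added mid-infection yet leave it normal when present throughout, possibly because the cells compensate. Likewise, fluconazole plus cyclosporin looks strong at 24 h and permits regrowth by 72 h, so lasting killing must be ranked on the third day.

To be misled, though, I would have to let an early count stand for a later one. These cultures go into fixative at 24 h. Early killing is what I need, and cyclosporin is a sound benchmark for it.

I'll start near 10⁵ CFU/ml, include untreated and single-drug controls, and plate washed cells on drug-free agar at 0 and 24 h. Then I'll rank the five by log reduction alongside cyclosporin.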